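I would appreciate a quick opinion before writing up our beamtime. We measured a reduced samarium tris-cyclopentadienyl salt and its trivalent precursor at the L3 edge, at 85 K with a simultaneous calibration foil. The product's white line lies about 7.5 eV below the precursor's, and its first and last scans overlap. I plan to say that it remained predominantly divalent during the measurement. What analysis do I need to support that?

Your peak comparison is the right analysis. Position becomes a weak test when reduction adds a 5d electron, as in the holmium analogue, and barely moves the peak. There you check for loss of the precursor's second-derivative minimum 2–3 eV below the white line. Samarium gains a 4f electron, giving the large shift you measured, and it keeps that shoulder even when divalent.

Overlay the calibrated, normalized spectra and look for a Sm(III) peak 7–8 eV above the product's white line. If it is small or absent, report predominantly Sm(II), citing the shift and the unchanged scans.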